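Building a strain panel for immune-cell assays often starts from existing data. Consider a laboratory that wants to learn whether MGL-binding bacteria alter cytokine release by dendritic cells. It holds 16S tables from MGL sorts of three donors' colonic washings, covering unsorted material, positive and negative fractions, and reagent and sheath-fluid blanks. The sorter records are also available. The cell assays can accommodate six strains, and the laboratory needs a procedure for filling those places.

The panel needs confirmed binders, and some may be missing from the unsorted profiles. Sorting can bring a scarce organism into view, or collect an intact contaminant that carries the right sugar. Simply taking the six best enrichment scores excludes both, and no later cytokine measurement will reveal the omission.

1. Rank the measurable taxa. Require presence in all three unsorted samples and more than 0.1% in two or more. Calculate f × p / u per donor, with f the MGL-positive share of events, p the taxon's share of the positive fraction, and u its unsorted share. Average the values and check that they do not follow u.

2. Recover additional candidates from the rejected rows. Look for variants unseen before sorting that turn up in positive fractions donor after donor. Give them no score, because their denominator is unknown.

3. Screen these against the controls. Reagent DNA also repeats across donors, so downgrade variants at comparable levels in blanks or in negative fractions of equal cell number. A reputation as a skin or wastewater organism is insufficient grounds for removal.

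4. Obtain cultures from both groups, starting with more than six. Follow individual sequence variants, and include each species when a variant matches several.

5. Measure binding by flow cytometry at the concentration used for sorting and over a dilution series. Run unstained and detection-antibody-only tubes. Admit a strain to the panel only when 100 mM GalNAc and 10 mM EGTA each inhibit staining. There is too little evidence to predict which group will supply more strains, so let this assay decide.

6. Grow the panel under the conditions used for confirmation. Surface glycans change with strain and growth conditions, which also means that one failed culture does not rule out a species.

Record which members were detected only after sorting. They are valid tools for studying MGL, but presenting their effects as those of colonic residents requires further support, such as targeted qPCR on the original washings.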